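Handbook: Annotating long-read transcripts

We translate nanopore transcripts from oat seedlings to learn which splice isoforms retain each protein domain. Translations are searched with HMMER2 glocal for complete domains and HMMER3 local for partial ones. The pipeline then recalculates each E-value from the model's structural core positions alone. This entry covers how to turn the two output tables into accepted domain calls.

1. Give each program its own threshold. Although rescoring frees HMMER2 from forced loop penalties, HMMER3's reported wrong hits tend to look stronger, so a shared threshold passes a larger fraction of them.
2. Search and rescore SCOP sequences with both programs at production settings, because calibration needs known answers.
3. Map each superfamily to all its models, and label hits to other models as negatives. An incomplete map makes correct hits look wrong.
4. For each program, calculate FPR(t) = reported negatives with fold-critical E ≤ t / all reported negatives. Record counts too, since the denominators differ. This rate is not the share of accepted calls that are wrong.
5. Select the thresholds giving the same target rate, such as 1%, and apply them to the transcript hits. Anticipate an HMMER3 threshold about 100 to 1,000 times smaller.
6. Test errors and sensitivity on withheld superfamilies, because support for that range is narrow. Inspect strong negatives, which may reflect real structural similarity.
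7. Recalibrate after changing versions, libraries, filters or reporting thresholds, since these alter which negatives appear.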